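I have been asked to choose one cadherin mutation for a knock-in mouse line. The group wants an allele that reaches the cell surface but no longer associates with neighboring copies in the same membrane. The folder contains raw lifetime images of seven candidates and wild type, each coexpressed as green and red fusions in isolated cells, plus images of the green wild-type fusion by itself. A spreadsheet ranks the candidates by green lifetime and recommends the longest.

The mouse depends on that ranking, and the ranking assumes that every green fusion starts from the same lifetime. I have no evidence for that. A remote substitution can come with a baseline shift that rivals FRET itself, despite a flexible linker and normal trafficking. Picking the longest lifetime could simply select a long-lived donor on a protein that associates perfectly well. The frequency and mechanism of these shifts are unknown, so I cannot dismiss one by inspection.

My priority is therefore a new experiment with sixteen transfections per session: eight proteins, each green-only and green plus matching red. I will add a non-interacting membrane control.

I will look at the green-only values first, holding membrane region and acquisition settings constant. Anything beyond replicate scatter gets a construct check and an emission scan. If the spectrum differs, I must reconsider the Förster radius, crosstalk and detection corrections.

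Then I can rank by E(v) = 1 − τDA(v)/τD(v), dividing each candidate's amplitude-weighted paired lifetime by its own green-only equivalent. A negative answer would send me back to the reference. I also need measured expression, low surface density and an acceptor series, roughly 1:1 to 1:40, judged against the control.

Reduced transfer could still mean that clusters have become dimers, which would defeat our purpose. The spreadsheet averages cannot tell me that. I will pool membrane photons, divide each candidate's normalized paired decay by its normalized green-only decay, and fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt) for fractions xᵢ and rates kᵢ. I will include the instrument response and let residuals justify extra terms. If Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ holds steady while Σxᵢ grows with acceptor fraction, dimers are plausible. If it climbs beyond crowding, I suspect larger assemblies, without claiming an exact size.

I will nominate an allele once this and an independent association assay agree.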